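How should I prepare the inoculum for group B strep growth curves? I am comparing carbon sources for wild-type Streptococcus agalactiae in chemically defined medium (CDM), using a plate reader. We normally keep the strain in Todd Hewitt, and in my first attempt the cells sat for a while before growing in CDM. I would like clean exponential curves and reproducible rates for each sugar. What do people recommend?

Most people would try a CDM overnight to get rid of the lag. Unfortunately, that can change the genotype. Mutants of FabT, which represses fatty acid synthesis, can make up a fifth or more of the cells within one to three such cultures, so prettier curves may overstate wild-type growth.

Keep your overnights in Todd Hewitt, using at least three separate colonies. Subculture in it to OD600 0.4, reserve a pellet, wash twice with sugar-free CDM, and seed at 0.05 alongside a no-sugar control. Accept the lag and report it, fitting log OD only after one or two doublings. If the slope never steadies, insert a same-day CDM step of two or three doublings.

Selection can continue in the wells, so sequence fabT from whole starting and final populations. At a double peak, mutant height divided by the sum of both heights estimates the mutant share. Clean traces can still hide variants below about 15–20%.

The evidence rests on one strain background in one low-potassium glucose CDM. You can test your combination by sequencing triplicates after passages one and three in each medium.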